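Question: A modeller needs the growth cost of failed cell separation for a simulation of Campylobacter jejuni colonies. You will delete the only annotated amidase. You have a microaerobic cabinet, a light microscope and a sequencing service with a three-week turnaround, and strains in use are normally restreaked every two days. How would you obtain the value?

Model answer: The value sought is the immediate cost of a loss, yet routine upkeep inserts many generations before measurement. Cells can compensate during such an interval, even with no detectable change in sequence.

Waiting for the genome would add about ten passages, and this mutant can lose much of its growth and chaining defect in five, by an unknown route. The simulation would make failed separation look too cheap, and no correction factor exists.

I would therefore freeze several independent mutants on isolation, including the smallest, and immediately measure plate growth and chain lengths. I would passage them and the parent at least five times, or as often as any working culture, then compare early and late stocks with minimal regrowth. Whatever sequencing shows, if the defect weakens I would supply both values with passage numbers and recommend the earliest.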